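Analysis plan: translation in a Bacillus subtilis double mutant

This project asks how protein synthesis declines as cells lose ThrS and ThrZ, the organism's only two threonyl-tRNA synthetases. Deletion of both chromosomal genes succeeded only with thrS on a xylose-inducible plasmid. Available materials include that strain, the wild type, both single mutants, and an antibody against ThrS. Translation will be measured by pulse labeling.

The experiment will use inducer withdrawal. An attempt at plasmid curing is warranted when the case for lethality rests on failed construction, because recombination bias or a small fitness cost can keep a viable deletion from being found. In this strain, the requirement follows from biochemistry. The deleted genes provide the only means of charging tRNA with threonine, and no nutrient in the medium can replace that reaction. There is consequently no growing double null to isolate.

Three independent cultures will be grown with xylose, washed, and split into induced and uninduced arms. Antibiotic concentration will be identical in both arms. Optical density, label incorporation, and ThrS abundance will be measured at washout and every 30 minutes until growth stops. Wild type carrying the empty vector will undergo the same treatment to reveal effects of the medium change.

The primary outcome will be incorporation per unit of biomass relative to the induced arm, plotted against both time and remaining ThrS. Cultures that resume growth will be checked for escape mutations. Results will be reported as ThrS depletion in a thrZ deletion background.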